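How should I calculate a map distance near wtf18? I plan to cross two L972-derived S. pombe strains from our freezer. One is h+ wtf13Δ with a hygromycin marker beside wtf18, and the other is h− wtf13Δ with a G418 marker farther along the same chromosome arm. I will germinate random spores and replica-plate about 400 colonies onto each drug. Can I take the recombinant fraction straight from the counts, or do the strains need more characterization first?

Best answer: You can take it straight from the counts.

The identity of wtf18 matters when a cross involves killing by the meiotic driver wtf13. Some supposedly isogenic stocks carry wtf18-2, an antidote-only allele that rescues the spores inheriting it from the wtf13 poison. If both parents have it, transmission of a heterozygous wtf13 falls from nearly nine tenths to about half. That is why someone measuring drive should sequence the paralog in both parents and delete wtf18-2 wherever it appears.

Both of your parents are wtf13Δ, though. Neither can make that poison, and wtf18-2 does not drive by itself. Whichever wtf18 alleles you have, they won't favor one marker class over another, so sequencing them would change nothing in your calculation.

Your markers enter from opposite parents, which makes the recombinants the colonies resistant to both drugs or to neither. Add those two classes, divide by the total scored, and multiply by 100. For a short interval, that approximates the distance in centimorgans. Set up the cross as you planned.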